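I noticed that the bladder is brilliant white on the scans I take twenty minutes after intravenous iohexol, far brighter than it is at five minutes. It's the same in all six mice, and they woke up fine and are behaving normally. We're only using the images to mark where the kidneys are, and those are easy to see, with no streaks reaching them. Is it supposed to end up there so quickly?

Yes, that is exactly what iohexol should do. It is a small, water-soluble molecule that the kidneys filter freely, and mice clear it much faster than people. It starts reaching the bladder within a few minutes, and by twenty minutes a substantial share of the dose has collected there. Because the kidneys also reabsorb water, the iodine becomes far more concentrated in urine than in blood, hence the brilliant white.

With clear kidneys, no streaks reaching them and six mice recovering normally, you have no reason to change the protocol. A few things are useful to know as you carry on:

1. Set the display window for the kidneys and let the bladder saturate. This does not alter the underlying data.

2. Use the same delay for every mouse, since enhancement moves from the cortex towards the renal pelvis over time. If the five-minute images show the outlines equally well, you could use those alone and shorten the anaesthetic.

3. Change the pad or wipe the bed if a mouse urinates, because iodine in the urine can leave bright spots on the next scan.

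If you later need to see something beside the bladder, such as the prostate, scan early, before much contrast has collected.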